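An immunologist would naturally assume that B cells which promptly phosphorylate the signalling protein STAT6 are responding well to the cytokine IL-13. Yet some donors make plenty of a shortened receptor that fires this signal while suppressing later responses. Whenever a process can stall after it starts, scoring the start flatters it.

**Exercise.**

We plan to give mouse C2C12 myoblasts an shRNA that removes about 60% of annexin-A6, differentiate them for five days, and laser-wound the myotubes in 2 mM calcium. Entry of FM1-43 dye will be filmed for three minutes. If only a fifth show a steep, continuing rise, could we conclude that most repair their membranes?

**Solution.** Three minutes of imaging is being asked to vouch for lasting recovery, which can fail afterwards. The trace corresponds to phosphorylation, and survival to the later response, so counting only steep rises could understate the defect.

In human myotubes, partial knockdown can leave about half the traces unclassifiable, probably because residual protein varies between cells. Results differ among laboratories, so in C2C12 this is a suspicion to test.

Check fusion first. Annexin depletion can block it, in which case add the shRNA about eight hours into differentiation. Grow the cells on gridded glass, number the targets and some unwounded neighbours, and photograph them again an hour after wounding. Provided that the neighbours stay attached, compare the fraction of all wounded cells missing with that in scrambled controls, and report it beside the dye results.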